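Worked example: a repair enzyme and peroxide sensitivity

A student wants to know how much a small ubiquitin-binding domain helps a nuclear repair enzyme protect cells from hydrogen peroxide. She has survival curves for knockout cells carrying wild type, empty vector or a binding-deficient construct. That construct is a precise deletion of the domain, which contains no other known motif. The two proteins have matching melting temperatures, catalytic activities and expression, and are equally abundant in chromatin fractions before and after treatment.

The ordinary three-way comparison answers her question. Such comparisons can mislead when binding is abolished by a substitution that leaves an altered domain in the protein. In human Polη, for example, point mutants of the ubiquitin-binding zinc finger can reach chromatin poorly and protect against UV less well than a nuclear-targeted truncation lacking the finger. Their defect then exaggerates the need for binding, and a deletion is required to see this.

Her construct is already a deletion, so no altered domain remains to do extra harm. It also retains folding, activity and chromatin association, and it loses no other known motif that would call for a separate control.

She should therefore read from each curve the peroxide dose that leaves 37% survival, and calculate the fraction of rescue lost as (wild type − deletion)/(wild type − vector). Doing this for each independent experiment gives a mean and an uncertainty. She can report that value as the share of protection that depends on the domain in the otherwise intact enzyme, under these assay conditions.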